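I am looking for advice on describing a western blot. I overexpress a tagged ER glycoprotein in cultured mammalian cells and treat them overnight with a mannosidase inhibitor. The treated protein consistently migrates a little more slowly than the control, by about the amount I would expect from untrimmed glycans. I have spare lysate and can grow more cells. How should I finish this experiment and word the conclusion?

First find out whether the shift survives glycan removal. Each retained mannose adds 162 Da, which can total a few kilodaltons, but an uncleaved signal sequence also adds about 2–4 kDa. Overexpressed EDEM1 can remain slower after long kifunensine treatment even when deglycosylated, possibly because its already slow signal cleavage is delayed. This may not extend to other proteins, and if yours is cleaved efficiently, mannose remains the leading explanation.

Split denatured control and treated lysates, and digest half of each to completion with PNGase F. Run everything together, with the digests in neighboring lanes. If they align, attribute the shift to N-glycans. Otherwise, subtract their gap from the undigested gap to approximate the glycan share, and write that mannose retention is insufficient to explain the shift.

Follow up a surviving gap with carbonate extraction of microsomes, where a retained anchor predicts more pelleting after treatment. Check Triton X-100 solubility separately, since aggregates pellet too. Call signal retention a hypothesis until N-terminal analysis confirms it.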